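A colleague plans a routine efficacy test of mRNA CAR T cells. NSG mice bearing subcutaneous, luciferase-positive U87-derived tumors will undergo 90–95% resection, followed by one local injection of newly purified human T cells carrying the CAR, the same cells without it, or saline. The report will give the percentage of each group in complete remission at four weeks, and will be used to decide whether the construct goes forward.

The main weakness is that the cells without a CAR will also produce remissions. Unexpanded donor T cells placed against so small a U87-derived remnant in NSG mice eliminate most or all tumors in about a month. An effective construct would then look no better than mock cells, while an ineffective one would look curative next to saline. Responding animals also develop graft-versus-host disease, which can kill them. A clean coculture result offers no reassurance, because mock cells hardly kill in that assay.

The protocol should be revised as follows.

1. Prepare CAR, mock and irrelevant-CAR cells from a single donor, activating and expanding each for about five days. Introduce the mRNA one day before injection. This lowers background remission only to about half, so it is not enough by itself.
2. Retain the near-total resection. Taking out just 70–75% does not restore the endpoint, because tumors then grow through a single dose of either mock or mRNA CAR cells.
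3. Randomize mice with matched residual tumor, and inject locally at surgery (day 0) and on day 5.
4. Image several times from day 2 through day 8. Make the principal comparison log bioluminescence in the CAR group against the two cell controls, whose regressions start around day 8 with this regimen.
5. Follow the animals beyond that period. Later images reveal relapses and delayed responses, and may still show an advantage for expanded CAR cells.
6. Compare mock cells with saline through the final time point. Frequent clearance in the mock group alone shows that CAR-independent activity is affecting that endpoint.

Shrinkage during days 2–8 is known for expanded cells expressing three tumor-targeting mRNA CARs, and a different construct may keep different time. The recommendation is to proceed with the two-dose design and judge the construct on early burden and late follow-up together.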